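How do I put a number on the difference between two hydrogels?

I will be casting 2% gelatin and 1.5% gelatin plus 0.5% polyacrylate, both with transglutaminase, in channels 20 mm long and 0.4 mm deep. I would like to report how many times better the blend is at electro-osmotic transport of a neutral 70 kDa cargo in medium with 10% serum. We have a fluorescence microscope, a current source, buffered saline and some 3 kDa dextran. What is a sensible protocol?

Most people would run the small dextran in saline and divide one mobility by the other. That could make the blend's advantage for your cargo look about three times smaller than it is. In plain gelatin, expect 70 kDa dextran to have around half the apparent mobility of 3 kDa dextran, whereas in the blend it has around 1.5 times as much. Because the shifts are opposite, they compound in the ratio. Your most useful purchase is a tracer the size of your cargo.

1. Prepare neutral fluorescent dextrans of 3, 10 and 70 kDa, each at 100 µM. Not every lab finds the same size dependence, so check yours by running them side by side. Don't assume that 10 kDa will land between the others.
2. Equilibrate the gels in your serum-containing medium. In gelatin, mobility there is only a little over half its value in buffered saline.
3. Measure the resistance R of each gel, and measure it again during long runs. The field is E = IR/L, where I is current and L is your 20 mm length. About 1 V/mm suits your depth, though it may overheat thicker gels.
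4. Follow the dye front with the field on to get v_on. Switch off and follow it for just as long to get v_off, your estimate of diffusion.
5. Calculate μ = (v_on − v_off)/E, using at least three channels per gel for each tracer.
6. Test the dextrans for residual charge, since a charged tracer also undergoes electrophoresis. Describe any size-dependent values as tracer transport rather than fluid velocity.
7. Divide blend mobility by gelatin mobility at each size. A single ratio can cover the range only if these agree within error.

List all three ratios, and make the one for 70 kDa in serum-containing medium your headline figure.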